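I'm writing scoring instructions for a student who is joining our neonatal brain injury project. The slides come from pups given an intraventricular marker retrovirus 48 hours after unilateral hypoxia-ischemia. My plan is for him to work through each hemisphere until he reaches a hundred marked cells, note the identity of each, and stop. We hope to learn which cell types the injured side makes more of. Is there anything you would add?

Have him also count all marked cells in matched, evenly spaced sections. Stopping at a hundred hides the likelihood that the injured side has fewer. Although its stem cells expand, the dividing progenitors that take up most of the label were probably depleted at injection.

For each region, divide the injured total by the contralateral total. Multiply this by each cell type's injured-to-contralateral ratio of percentages. Only a product above one indicates more labeled cells of that type. Set aside extra injured sections, too, so that he can reach his hundred.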